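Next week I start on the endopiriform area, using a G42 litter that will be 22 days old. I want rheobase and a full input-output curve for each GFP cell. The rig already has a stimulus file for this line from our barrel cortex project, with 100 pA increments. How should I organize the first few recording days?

I can't simply load that file. Young endopiriform G42 cells adapt strongly, have wide spikes and show roughly seven times the neocortical input resistance, so one increment could overshoot rheobase.

I'll begin with about five endopiriform cells, using fine steps, and five green neocortical cells in the same slices. For each I'll log resistance, spike width and peak rate. Two groups that both look wrong would point to technique, age or the line. If only endopiriform departs from published values, I'll rebuild the file around my measurements and stain for parvalbumin.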